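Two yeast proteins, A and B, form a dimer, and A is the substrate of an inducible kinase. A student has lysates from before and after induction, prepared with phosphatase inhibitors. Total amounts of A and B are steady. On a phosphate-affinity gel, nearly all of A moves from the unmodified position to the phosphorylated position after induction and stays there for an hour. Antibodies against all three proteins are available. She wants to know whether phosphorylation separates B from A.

Most people would first immunoprecipitate A and compare B/A between the lysates. To see whether that will work, derive the expected signal.

Let R be the starting B/A ratio. Suppose the kinase has affected a fraction f of the dimers, and a proportion d of these have lost B. Unaffected dimers contribute R(1 − f), and affected ones contribute Rf(1 − d). Their sum is R(1 − fd).

When the effect is confined to the few dimers physically holding a kinase, f might be 0.01, and even complete separation would leave 0.99R. One would then have to precipitate the kinase and measure B/A in that eluate.

Here, however, nearly all of A becomes phosphorylated and remains so. Modified molecules have accumulated, whether or not the kinase is still attached. Thus f is close to 1, the expression reduces to R(1 − d), and losing B from half the dimers would halve the signal.

She should go ahead with A as bait, include an IgG control, and estimate d as 1 − (induced ratio ÷ starting ratio).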